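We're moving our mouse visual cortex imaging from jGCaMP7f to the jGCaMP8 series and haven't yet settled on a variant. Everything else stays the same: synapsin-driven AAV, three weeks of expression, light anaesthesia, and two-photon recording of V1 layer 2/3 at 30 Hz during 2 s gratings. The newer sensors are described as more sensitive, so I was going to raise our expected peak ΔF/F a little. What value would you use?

Multiply your jGCaMP7f benchmark by about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s, keeping the analysis unchanged. Only jGCaMP8s warrants raising it. All three respond more to single spikes, but 30 Hz imaging misses fast peaks, and quicker decay probably reduces accumulation during grating-driven firing. Your proposed norm would therefore make healthy jGCaMP8f mice appear badly impaired. Evidence for these factors is limited, so confirm the centre and set limits with healthy controls expressing your chosen variant. If you change the stimulus or frame rate, measure the factors afresh.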